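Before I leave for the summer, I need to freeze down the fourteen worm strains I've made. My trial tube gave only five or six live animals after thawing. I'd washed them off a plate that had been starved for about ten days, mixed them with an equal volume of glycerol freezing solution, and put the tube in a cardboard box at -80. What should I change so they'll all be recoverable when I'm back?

The main thing to change is the age of the plates. Freshly starved L1s and L2s survive freezing best, and after ten days you have mostly dauers and depleted animals, which do poorly in standard glycerol solution. Grow two or three 6 cm plates per strain and harvest within about a day of the food running out, when they're covered in small larvae.

Slow the cooling too, as cardboard insulates poorly. Use a closed Styrofoam rack or an isopropanol freezing container, aiming for about 1 degree per minute, and move the tubes to boxes the next day.

Wash the worms off in M9 or S buffer, mix with an equal volume of 30% glycerol freezing solution to give 15% final, and freeze four or five 1 ml vials per strain. Mix between aliquots because the worms settle quickly.

After a few days, thaw one vial of every strain onto a seeded plate. You want dozens of survivors and progeny of the right genotype, particularly for arrays or balanced strains. Start three weeks before leaving so you can repeat any failures, using trehalose and DMSO freezing solution for stubborn ones.

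Split the vials between two freezers, or put one in liquid nitrogen. For insurance, leave a Parafilmed starved plate of each at 15 degrees, which will usually last the summer.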